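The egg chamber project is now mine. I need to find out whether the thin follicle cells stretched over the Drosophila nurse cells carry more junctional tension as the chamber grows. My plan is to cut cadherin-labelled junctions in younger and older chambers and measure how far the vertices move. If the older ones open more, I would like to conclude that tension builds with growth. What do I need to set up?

A quick cadherin-only comparison could credit the junctions with movement from cuts that also struck something underneath. In the fully elongated embryonic amnioserosa, surrounding junctions generally move inward, and the occasional outward movement goes with cutting a nucleus. That rests on correlation, and whether it extends to follicle cells is unsettled. With cells this thin and large nurse cell nuclei below them, I will treat nuclear hits as possible.

So my first job is to cross in a red histone marker that labels both cell types. Good aim is insufficient, because the laser can do damage outside its focal plane. I will take two-colour stacks at 0.3 µm steps and mark each cut as a hit or a miss before measuring it. I will start with projections from 0.8 s before and 4.8 s after cutting, using uncut chambers for drift.

If junctions open with the nuclei intact, nuclear hits cannot account for that opening. I will list hits separately for each age and base the growth comparison only on cuts that miss every nucleus.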